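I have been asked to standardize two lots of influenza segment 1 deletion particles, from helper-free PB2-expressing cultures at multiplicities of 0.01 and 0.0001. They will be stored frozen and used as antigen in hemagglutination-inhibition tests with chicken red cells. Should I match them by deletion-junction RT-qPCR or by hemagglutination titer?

A surface property can flatter a preparation whose job depends on something inside. That happens with these particles as antivirals: supplied PB2 makes the interfering segment dispensable, and very low multiplicity can give normal titers but less interfering RNA and over tenfold weaker suppression, probably because particles lacking it multiply.

My second lot may well be depleted. However, that only matters if the job needs the segment, and this test asks whether antibodies stop particles from clumping red cells. Hemagglutinin does the clumping, with or without interfering RNA inside. I will match by hemagglutination, adjust both lots to the usual four units per 25 microliters, and back-titrate as always.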